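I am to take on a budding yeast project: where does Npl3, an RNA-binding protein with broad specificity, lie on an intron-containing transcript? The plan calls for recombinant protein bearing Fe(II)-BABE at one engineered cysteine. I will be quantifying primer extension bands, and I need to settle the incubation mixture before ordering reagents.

Bands arise from radicals cutting near the iron, on top of background breaks and polymerase stops. Purified ingredients needn't separate these best. Human PTB cuts FAS RNA specifically in dilute HeLa nuclear extract, and scant evidence suggests more clearly. For yeast, I must check.

I'll compare buffer against 9% nuclear extract supplemented with 1 mM ATP and 20 mM creatine phosphate, leaving RNA and conjugate levels unchanged. Each gets its own mock-conjugated, cysteine-free reference for normalized band ratios. Extract becomes my working condition only if cuts stand out better across repeats.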